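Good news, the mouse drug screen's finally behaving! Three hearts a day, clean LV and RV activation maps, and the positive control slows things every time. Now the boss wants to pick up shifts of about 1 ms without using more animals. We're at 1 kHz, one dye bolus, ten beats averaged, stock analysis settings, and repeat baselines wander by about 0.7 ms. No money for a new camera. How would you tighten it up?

I'd start with how activation times are marked, which you can test on existing recordings. Stock settings often pick the frame with the steepest upstroke, rounding each pixel to a whole millisecond. For uniform upstrokes, use the 50% crossing, interpolated between frames, with a 3 × 3 spatial filter and only light, zero-phase temporal filtering. Time each beat against its own stimulus, then take the median over fixed LV and RV regions. With clean signals, 1 kHz can resolve shifts well below a frame.

Check the RV upstrokes before switching, at a faster frame rate if cropping allows. A slow second phase, probably from the underlying septum, can delay the 50% crossing by more than your target shift, and a drug could change that bias. If you see it, also time both ventricles by the interpolated derivative peak on the first phase, which reduces the error, and report both timings. Confirm small RV-only hits with unipolar electrograms.

Next, look at how the baselines wander. If the whole map jumps together, suspect stimulus timing or capture latency. An unsynchronised camera adds up to a frame of jitter, so drive it and the stimulator from one clock. Keep the electrode fixed, pace at twice threshold at a constant cycle length, and measure conduction time between a near and a far region in the same ventricle, which cancels shared offsets.

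If the map stretches or shrinks, conduction is probably changing, and temperature is the first suspect. Hold it within about 0.2 °C at the heart, keep perfusion steady, equilibrate for 15 to 20 minutes and pace for 30 seconds before each recording. Make sure the drug line delivers at the same temperature as the control line. If the maps simply get noisier with time, your single bolus is probably fading. Shutter the light between recordings, and top up only if necessary, before the baseline. Averaging 30 to 50 beats helps with noise, but won't remove drift.

Use each heart as its own control, with three recordings per condition at fixed times, and use your vehicle runs to estimate drift. If 0.7 ms is the standard deviation of paired differences, you need about six hearts to detect 1 ms with 80% power. At 0.4 ms, four would do, although variable drug responses and multiple comparisons will raise both numbers. Choose the settings on your repeat baselines, confirm that the positive control's effect survives, and lock them before analysing compounds.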